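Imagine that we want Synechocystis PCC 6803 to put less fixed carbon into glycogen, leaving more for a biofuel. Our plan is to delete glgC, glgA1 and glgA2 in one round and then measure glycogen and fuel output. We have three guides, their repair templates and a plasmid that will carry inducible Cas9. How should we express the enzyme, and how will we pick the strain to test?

Most people would first add a degradation tag to Cas9, so that leak doesn't kill their transformants. They get colonies, but with three simultaneous targets, tagged Cas9 rarely edits even one. It likely leaves too little enzyme once induced.

Begin instead with untagged Cas9 under Ptrc, its full leader and riboswitch B. Select without inducer, then give fresh colonies 10–14 days on 0.25 mM theophylline. This is only a partial answer, and complete triple mutants will be few. Killing can't tell you which you have, so run PCR on green colonies and measure fuel in those missing all three wild-type alleles.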